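Measuring liver iron without a biopsy is a job for MRI, where liver intensity is commonly divided by that of back muscle. Yet on an unchanging scanner the quotient can be less precise than liver alone, possibly because closely spaced pulses make the muscle reading small and inconsistent.

Mass spectrometrists correct for cell number by dividing the lipid PIP2 by its precursor, PI. Depleting the enzymes that make PIP2 can also lower PI, for reasons unknown, so a real loss resembles successful compensation. In both methods, the divisor's behaviour is mistaken for information about the target.

**Exercise**

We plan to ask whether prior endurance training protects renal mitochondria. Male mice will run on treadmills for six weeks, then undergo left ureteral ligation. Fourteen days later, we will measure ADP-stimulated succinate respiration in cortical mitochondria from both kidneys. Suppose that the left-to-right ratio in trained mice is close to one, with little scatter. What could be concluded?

**Solution**

The divisor is within the injury's reach, and two quantities that fall together keep their ratio. The right kidney stands where muscle and PI stood, but takes on extra filtration and shares the circulation. PI is the closer match, because the danger is a consistent decline, which tight replicates cannot expose. Training could be credited with protection that never occurred.

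We could conclude only that no difference was detected between kidneys. After 14 days of obstruction, the opposite kidney can lose roughly half its succinate respiration, so this design cannot distinguish two healthy kidneys from two impaired ones.

Testing protection requires a new cohort of trained and sedentary mice, each with concurrent sham-operated groups. Process sham, right and obstructed kidneys together at equal protein concentration. Estimate each side's deficit against its own shams, with confidence intervals, and then test whether training makes that deficit smaller.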